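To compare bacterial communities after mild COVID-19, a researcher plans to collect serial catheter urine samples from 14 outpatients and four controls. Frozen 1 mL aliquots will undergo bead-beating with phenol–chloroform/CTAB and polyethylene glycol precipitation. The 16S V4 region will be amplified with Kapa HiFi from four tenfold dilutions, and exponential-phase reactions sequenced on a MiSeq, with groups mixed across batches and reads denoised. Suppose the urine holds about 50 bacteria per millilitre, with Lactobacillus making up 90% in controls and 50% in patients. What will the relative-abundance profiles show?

The sequencer reports amplifiable 16S molecules from any source, so the first question is how many come from the urine. Fifty bacteria with roughly five gene copies each provide about 250 copies per aliquot. After extraction losses and taking a portion for PCR, perhaps 5 to 25 reach the most concentrated reaction. The tenfold dilutions then quickly fall below one copy.

Extraction reagents, water and PCR mix can easily contribute tens to thousands of copies per reaction. To preserve a 90% profile, background would need to be well below the urine's contribution, yet here it probably matches or greatly exceeds it. As a rough illustration, 20 urine copies among 500 contaminant copies would turn 90% and 50% Lactobacillus into about 3.5% and 2%. Sampling so few molecules would further blur that gap.

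Sterile water processed identically would probably also amplify and yield a convincing community. Choosing exponential-phase reactions cannot distinguish the sources, and denoising retains contaminants because their sequences are real. Mixing groups across batches prevents confounding but cannot restore the signal.

I expect both groups to look broadly alike, dominated by reagent and handling organisms such as Ralstonia, Pseudomonas or Cutibacterium, with low, erratic Lactobacillus and variation by batch. The 90% versus 50% contrast is unlikely to be recovered. Concentrate much larger volumes, ideally 50 mL or more, and process catheter, extraction and PCR blanks alongside a mock community of similar density. Use 16S qPCR to establish that samples clearly exceed blanks before interpreting profiles, and check Lactobacillus by enhanced urine culture.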